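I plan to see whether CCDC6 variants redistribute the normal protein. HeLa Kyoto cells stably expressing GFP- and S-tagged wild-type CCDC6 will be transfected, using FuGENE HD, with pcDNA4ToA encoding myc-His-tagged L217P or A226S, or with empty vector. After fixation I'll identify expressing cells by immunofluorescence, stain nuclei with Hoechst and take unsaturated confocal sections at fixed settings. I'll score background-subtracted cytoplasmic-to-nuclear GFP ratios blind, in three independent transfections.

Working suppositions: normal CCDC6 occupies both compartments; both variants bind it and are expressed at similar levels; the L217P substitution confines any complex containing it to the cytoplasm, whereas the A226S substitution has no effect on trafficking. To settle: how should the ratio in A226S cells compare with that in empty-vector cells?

Consider a GFP-tagged CCDC6 molecule after transfection. As the variant accumulates over hours, it increasingly finds itself paired with a myc-His-tagged partner, and the pair goes wherever their combined trafficking signals send it. With L217P it is held in the cytoplasm. With A226S, on your suppositions, it keeps moving as before.

Could the tag itself hold the pair back? It would have to mask an import signal or create a cytoplasmic anchor, strongly enough to override the wild-type partner. Myc-His adds only a few kilodaltons, has no recognised export signal and is routinely carried into nuclei. The wild-type protein already gets there with the much bulkier GFP attached, so appreciable retention is unlikely.

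The cell, meanwhile, experiences transfection reagent, incoming DNA and extra CCDC6. Empty-vector cells share the first two. The extra protein would have to saturate transport or binding sites to shift the ratio, which is conceivable in the brightest cells but unlikely across moderate expressers. Prompt formaldehyde fixation from warm medium leaves little time for redistribution, and any small disturbance is shared between groups.

I would expect the A226S ratio to be about the same as the empty-vector ratio, with GFP in both compartments, while L217P raises it. Empty-vector cells will have no myc signal to select on, so score healthy interphase cells across those coverslips and apply the same morphological criteria to the variants.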